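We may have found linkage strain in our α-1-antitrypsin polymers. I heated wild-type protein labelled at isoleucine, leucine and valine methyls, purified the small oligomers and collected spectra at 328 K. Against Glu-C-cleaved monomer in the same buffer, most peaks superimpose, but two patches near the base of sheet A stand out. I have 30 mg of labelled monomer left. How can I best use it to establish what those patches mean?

Patches like these arise when the reference's inserted strand stops four residues early, as it does after Glu-C cleavage at P5–P4. Nearby methyls shift by up to about 0.3 ppm without any linkage strain.

Spend your monomer on a P1–P1′ reference, although much will end up covalently bound to protease. After a pilot, digest overnight at 37 °C with bovine chymotrypsin, keeping antitrypsin in 1.5-fold molar excess. Add inhibitors, recover the uncomplexed cleaved species by anion exchange and repeat your 328 K spectrum. If the patches vanish, the short strand caused them.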